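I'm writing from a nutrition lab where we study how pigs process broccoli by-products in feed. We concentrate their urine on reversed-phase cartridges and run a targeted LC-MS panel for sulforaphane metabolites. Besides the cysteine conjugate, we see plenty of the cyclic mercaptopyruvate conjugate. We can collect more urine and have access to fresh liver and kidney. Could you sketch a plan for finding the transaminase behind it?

Start by establishing what the urine contains before it touches a cartridge. Your metabolite, the hydroxy form, can arise spontaneously during extraction from a 4-amino analogue that your panel would miss. That analogue retains cysteine's nitrogen and suggests a different enzyme class. Transamination is the proposed mammalian route, and the alternative rests on one beetle species, so pigs need testing.

Inject freshly collected, diluted urine in negative full-scan mode, including samples from pigs on broccoli-free feed. Extract m/z 295.025 for the earlier-eluting amino form and 296.009 for the hydroxy form. Repeat after cleanup. If the first falls while the second rises, report that your existing values may include converted precursor.

Next, incubate tissue extracts with conjugate made from [¹³C₃,¹⁵N]cysteine. Expect gains of four and three daltons, respectively, and distinguish the two nominal 299 peaks by retention time. Follow both over time while varying oxygen and keto acid supply.

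If the amino form carries ¹⁵N, investigate enzymes that oxidize amino groups, allowing for parallel transamination. If it never appears, even in fresh urine and early samples, and turnover requires a keto acid, go after your transaminase.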